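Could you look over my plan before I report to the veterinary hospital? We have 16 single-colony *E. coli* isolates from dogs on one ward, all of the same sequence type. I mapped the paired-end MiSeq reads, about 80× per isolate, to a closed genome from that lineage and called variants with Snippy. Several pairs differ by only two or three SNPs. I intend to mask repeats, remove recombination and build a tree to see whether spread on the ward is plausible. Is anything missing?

A hasty review would blame those small distances on lost SNPs and send you off to rebuild a sound pipeline. That worry belongs to nanopore reads called with Clair3's `--haploid_precise`, which can discard real variants after mislabelling them heterozygous. There, a second caller is needed to supply the missing sites. You have MiSeq reads called with Snippy, so that step never touched your data.

Carry on as planned.

1. Check each isolate's coverage, contamination and fraction of the reference aligned.
2. Build the whole-genome alignment with `snippy-core`, keeping your usual short-read filters.
3. Apply the repeat mask. Short reads cannot be placed reliably within long repeats, so masking is appropriate here.
4. Clean the full alignment and run Gubbins on it, then calculate distances and a tree from the filtered sites.
5. Interpret the clusters alongside admission dates and kennel locations.

Pairs that remain two or three SNPs apart are consistent with recent spread or a shared source, although the genomes alone will not tell you the direction of transmission.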